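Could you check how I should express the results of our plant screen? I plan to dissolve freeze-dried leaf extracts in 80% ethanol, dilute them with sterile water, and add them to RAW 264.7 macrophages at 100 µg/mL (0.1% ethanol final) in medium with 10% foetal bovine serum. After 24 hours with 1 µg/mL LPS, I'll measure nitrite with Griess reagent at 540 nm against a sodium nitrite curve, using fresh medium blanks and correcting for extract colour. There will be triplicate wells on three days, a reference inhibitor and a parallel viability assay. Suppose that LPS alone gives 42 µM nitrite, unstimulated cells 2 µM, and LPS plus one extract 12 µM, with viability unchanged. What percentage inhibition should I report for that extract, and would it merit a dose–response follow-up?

The straightforward figure is 75% inhibition of LPS-induced nitrite. LPS raises nitrite by 40 µM above the unstimulated level, and the extract reduces that rise to 10 µM, so the calculation is 100 × (42 − 12)/(42 − 2). Leaving out the baseline subtraction would give 71%, so state your formula. Calculate the percentage against each day's own controls, then report the mean and standard deviation with n = 3 days.

The main thing that could undo this reading is cell loss, since fewer living macrophages make less nitric oxide, but your viability is unchanged. Extract colour is already corrected, and 0.1% ethanol is far too little to explain a fall of this size, although it belongs in the control wells too. Some plant constituents can scavenge nitric oxide or interfere with the Griess reaction. Assay interference would have to hide about 30 µM nitrite to explain the whole effect, and nothing you describe points to that. A nitrite spike into extract-containing medium fits easily into the follow-up, and you needn't claim a mechanism to select a hit.

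The reading holds. Report 75% inhibition of LPS-induced nitrite accumulation at 100 µg/mL without loss of viability, alongside the reference inhibitor's result. The extract merits a dose–response study, and a twofold series from 200 down to about 3 µg/mL, with viability measured in parallel, should bracket its IC50.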